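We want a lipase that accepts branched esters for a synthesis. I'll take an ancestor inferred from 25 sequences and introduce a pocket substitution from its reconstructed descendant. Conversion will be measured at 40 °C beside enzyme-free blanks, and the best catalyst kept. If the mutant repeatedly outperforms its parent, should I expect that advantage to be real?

Spontaneous hydrolysis is the obvious objection, but the blanks account for it. My repeats do share a limitation, and tests with one blind spot can agree while missing something. Yeast assays that all score inhibition or death, for example, jointly overlook changes in cell shape.

Activity assays are blind to timing. With only 25 sequences, later independent gains may well have been merged into one ancient substitution, so even a successful mutation might never have occurred on that branch. But that only damages a historical claim. We want a catalyst, and I am measuring the very protein we would use.

Yes, the advantage should be real. I'll make the mutant, compare conversion at equal enzyme concentrations, and report any gain as what this substitution does in this background.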